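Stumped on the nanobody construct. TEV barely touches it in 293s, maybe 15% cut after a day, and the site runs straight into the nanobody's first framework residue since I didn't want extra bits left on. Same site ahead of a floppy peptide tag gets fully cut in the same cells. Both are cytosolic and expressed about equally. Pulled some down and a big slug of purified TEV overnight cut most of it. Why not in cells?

Most likely the site is too close to the fold. TEV needs the residues around the cut extended in its binding groove, and the nanobody's first strand starts almost immediately. A large excess overnight can force a slow reaction, whereas in cells limited protease has to keep up with new synthesis.

The residue just after the cut probably contributes too. TEV prefers glycine or serine there, and nanobodies usually start with glutamine or glutamate, which are cut more slowly. At a crowded site, even a residue tolerated in vitro can nearly stop cleavage in cells.

I'd make these in parallel:

- Put glycine after the cut, then a charged spacer of about ten residues, such as a FLAG tag. This is the likeliest to work. Whether charge matters as well as length is unclear, so you could also try a glycine and serine spacer.
- Add a single serine or glycine after the cut. If that rescues it, you have an almost native product, but the site may still be too crowded.
- Give your floppy tag the nanobody's first residue, if it differs. Poor cutting there implicates the residue itself, though full cutting doesn't clear it, since an exposed site is more forgiving.

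Blot them alongside the original at 24 hours with the same modest TEV dose, because excess hides differences. Most nanobodies tolerate a short extension, but check binding, because the N terminus sits near the binding loops.

If the end must be native, try more protease, using a stabilised S219V variant, though cutting may stay partial. If cleavage needn't be TEV-triggered, put ubiquitin directly before the nanobody and let the cell's deubiquitinases remove it, though they will do so constitutively.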